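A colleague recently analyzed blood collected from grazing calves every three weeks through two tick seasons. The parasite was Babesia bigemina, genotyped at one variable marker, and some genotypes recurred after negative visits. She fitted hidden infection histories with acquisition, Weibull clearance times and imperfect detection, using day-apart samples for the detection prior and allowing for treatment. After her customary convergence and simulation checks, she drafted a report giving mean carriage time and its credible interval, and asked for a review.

The analysis is appropriate. Widely spaced visits, one marker and recurring genotypes do bring vivax malaria to mind, where duration estimates are best taken as minimum values. That difficulty has a specific source, though. Parasites waking in the liver can share the earlier infection's genotype, so a model with a relapse term can exchange one long episode for a succession of short ones.

Babesia enters red cells directly and has no dormant liver stage. Her model rightly includes no relapse term, so that exchange is unavailable. A genotype seen again either persisted unnoticed or arrived with another tick, and her detection and acquisition parameters represent those two possibilities.

The remaining concerns are those of any carriage model. Sparse detection or a small Weibull shape can pull the mean down, which her paired samples and simulations are the right tools to assess. The report should also define carriage as the period detectable by genotyping.

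I recommend keeping the posterior mean and credible interval as drafted, with no added warning about relapse.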